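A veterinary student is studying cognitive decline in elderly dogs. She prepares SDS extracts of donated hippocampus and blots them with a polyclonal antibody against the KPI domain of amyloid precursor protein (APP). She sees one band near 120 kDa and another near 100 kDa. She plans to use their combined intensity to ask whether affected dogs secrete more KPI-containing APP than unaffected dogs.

1. One band sits near 100 kDa. Why does that matter?

Limited human cortex evidence shows a similar band, possibly immature APP or the related APLP2, that antibodies to secreted sAPPα and sAPPβ miss. Adding it could distort her comparison.

2. What should she measure?

She should check her bands with dog-reactive versions of both antibodies, then quantify only the KPI band aligned with their upper signals.

3. Would an increase demonstrate secretion?

No. SDS also extracts full-length APP, which can co-migrate, so she is measuring pooled APP-KPI. Secretion needs cleavage-specific measurements.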